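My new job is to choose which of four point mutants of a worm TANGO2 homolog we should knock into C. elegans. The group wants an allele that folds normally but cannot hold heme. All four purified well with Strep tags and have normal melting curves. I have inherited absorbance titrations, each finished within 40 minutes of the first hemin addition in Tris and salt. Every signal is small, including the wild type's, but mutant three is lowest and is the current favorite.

Before ranking anything, I need to watch the wild type for six hours with and without reductant. Hemin is ferric, and a TANGO2 protein can sit with it for more than four hours before a Soret peak shows. DTT can give a quicker, bigger response. These short titrations may be ranking noise, and we could spend months on worms whose protein binds perfectly well.

I'll dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl, and split it. One half gets 5 mM fresh DTT, and both get 10 µM hemin newly dissolved in DMSO. Each needs hemin-only and protein-only partners made at the same moment, or I could mistake DTT's effect on heme for binding.

The tubes will stay under foil at 20 °C. I'll collect 300–600 nm spectra straight away, at half an hour and then on each hour. After subtracting both buffer-corrected partners, I'll see which condition gives the better peak near 412 nm and when it flattens. I can't simply borrow a waiting time, since what is known comes mostly from a single bacterial protein. The mutants get the same time course, because one might merely be slow.

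Next I'll make individual tubes spanning 0–30 µM hemin for each protein and incubate them to the plateau. I'll fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with P as total protein, H as total heme and S = P + H + Kd. I'll label the constants apparent.

My pick will be a mutant that stays flat where the wild type clearly binds, backed up by tryptophan quenching corrected for heme absorbance. If even the wild type stays flat with DTT, I'll try dithionite anaerobically before choosing. Whether this protein actually moves heme around the worm will remain a separate question.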